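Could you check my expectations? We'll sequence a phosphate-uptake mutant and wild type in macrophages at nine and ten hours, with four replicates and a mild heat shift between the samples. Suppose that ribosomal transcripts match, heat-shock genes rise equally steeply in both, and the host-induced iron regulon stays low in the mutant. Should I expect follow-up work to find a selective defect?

Yes, that is the reasonable expectation. Transcript levels normally make me cautious, because what a cell contains needn't reflect what it is currently making. A starved uptake mutant can retain a normal ribosomal profile yet be unable to switch genes on, so that any regulon induced in the host appears specifically repressed.

For that to explain your result, the mutant would have to miss other new signals too. In your scenario it mounts a full heat-shock response, inside the host and during the relevant hour. It can therefore induce genes. Go ahead with the usual work on the iron regulator and on the iron available around each strain.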